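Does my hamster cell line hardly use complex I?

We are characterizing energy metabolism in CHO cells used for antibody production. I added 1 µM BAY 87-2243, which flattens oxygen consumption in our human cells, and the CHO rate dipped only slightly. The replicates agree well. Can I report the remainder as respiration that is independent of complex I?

That would probably label uninhibited complex I as some other pathway. This compound's effective dose can move by an order of magnitude or more between models, and you cannot assume a hamster value.

Run a concentration series to 20 µM or beyond, solubility permitting. Express FCCP-stimulated respiration as a fraction of vehicle, removing the rotenone/antimycin background from both, and use the first dose that reaches roughly zero. However large it seems, let CHO complex I knockouts decide specificity: given pyruvate and uridine, they should grow equally well for three days with or without it.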